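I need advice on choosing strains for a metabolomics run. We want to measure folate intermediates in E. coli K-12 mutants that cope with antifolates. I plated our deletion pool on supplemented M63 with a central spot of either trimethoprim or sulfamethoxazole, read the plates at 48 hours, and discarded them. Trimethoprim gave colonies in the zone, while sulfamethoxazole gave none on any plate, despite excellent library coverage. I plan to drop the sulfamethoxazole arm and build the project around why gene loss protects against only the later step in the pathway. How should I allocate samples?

Hold off on allocating them, because your plates have not yet established that contrast. Sulfonamide-resistant deletions can stay partly inhibited within the zone and need about a week to become visible. Two days is generally enough for other classes, so one shared reading time can create an apparent biological difference. Coverage tells you that the mutants were on the plate, but it cannot tell you that they had time to grow. Deletions of enzymes that divert folate intermediates can be among the late arrivals, and those are just the strains your metabolomics needs.

1. Replate the sulfamethoxazole arm at about ten million cells per 10 cm plate. Cells per strain under selection are (cells plated / strain count) × (selective band area / plate area). With 4,000 strains and a band near 200 mm², expect dozens.

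2. Set up parent-only plates at the same time. A long incubation can allow growth through spontaneous mutation or fading inhibition, and you need to see how much.

3. Keep both sets at 37 °C for seven days without letting them dry out. Take a 48-hour photograph, but label any empty zone inconclusive. This step matters most. The shortest adequate wait is not known, so take daily counts if you want to see when the excess over controls flattens.

4. Sequence up to about 48 zone colonies per plate, and shortlist genes represented by two or more separate colonies.

5. Combine each shortlisted mutant with its parent at 1:500 and repeat the seven-day assay. Accept it if it accounts for at least three of four colonies tested from the zone. Normal growth without drug is no reason to shorten this retest.

Apply the same calling and confirmation rules to trimethoprim at 48 hours, then divide your samples among the confirmed mutants and the parent. Should sulfamethoxazole still yield nothing, say that you detected no resistance under these conditions. Very small effects and essential genes could still have escaped you.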